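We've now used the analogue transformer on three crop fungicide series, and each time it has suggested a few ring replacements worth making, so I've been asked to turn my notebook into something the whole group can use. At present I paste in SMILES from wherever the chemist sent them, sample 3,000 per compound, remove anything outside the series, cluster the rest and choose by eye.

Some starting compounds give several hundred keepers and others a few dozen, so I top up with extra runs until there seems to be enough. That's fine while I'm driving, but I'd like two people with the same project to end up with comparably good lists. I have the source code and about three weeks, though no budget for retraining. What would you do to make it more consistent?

I would fix the inputs first. A transformer can respond very differently to different SMILES for the same molecule, so some of your variation probably comes from where the strings were copied. Models trained on randomised, aligned pairs tend to keep the opening and edit the rest, so write the series core first. Standardise salts, charges and tautomers, canonicalise, then generate randomised SMILES with a fixed seed and keep the one that completes the core soonest.

Spend the first week comparing this with canonical and randomised inputs at 3,000 samples on good and poor starters from your three series, counting unique keepers and ring replacements, since the gain may vary. Also try forcing the core tokens as the decoder's prefix, which needs no retraining, taking care not to freeze a position you want varied. Check that the code does not recanonicalise your strings. If the model was trained only on canonical strings, use its own canonical form.

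Next, replace manual top-ups with a stopping rule. As a starting point, add batches of 1,000 until two in succession each increase unique keepers by less than 5%, capped at 10,000. Some compounds simply have fewer accessible analogues, so flag low yields and offer rule-based ring replacement for those.

In week two, put the core query, property limits, clustering and ranking into one shared configuration per project, saved with the model version and seeds. Group results by ring replacement, since that is what has proved useful, and leave selection by eye until last.

Use the final week to have two colleagues run the same project with different seeds. Both lists should contain most of the replacements you previously judged worth making.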